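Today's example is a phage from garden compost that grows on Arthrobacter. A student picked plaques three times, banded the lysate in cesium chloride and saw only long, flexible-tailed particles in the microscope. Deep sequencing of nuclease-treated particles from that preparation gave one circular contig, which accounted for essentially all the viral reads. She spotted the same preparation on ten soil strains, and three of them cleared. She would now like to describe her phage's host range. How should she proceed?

She can proceed in the ordinary way. Think about when we would hesitate. If her only evidence were plaque picking, banding and microscopy, two unrelated phages with similar particles could still be sharing the tube. They can even recur together in single plaques. We would then credit the clearing to the stock until a de novo assembly showed what was in it.

But she already has that information. One complete genome explains essentially all the viral reads, and those reads came from the very preparation she spotted. Within the detection limit, she has one phage. She has no reason to design genome-specific primers or screen more plaques.

What remains is the usual confirmation, because a concentrated spot can clear a lawn without the phage multiplying. She plates tenfold dilutions on the three cleared strains and the isolation host, and looks for individual plaques. She divides the titer on each strain by the titer on the isolation host to get the efficiency of plating. Then she reports the strains that support plaques as hosts of her phage.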